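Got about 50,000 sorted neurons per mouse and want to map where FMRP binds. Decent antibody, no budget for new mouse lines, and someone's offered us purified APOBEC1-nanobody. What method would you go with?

I'd take the APOBEC1-nanobody and do antibody-directed editing in fixed cells, the approach published as INSCRIBE. Your antibody recruits the enzyme to FMRP, and nearby C-to-U edits are read by RNA-seq. It needs no transgene or immunoprecipitation, and 50,000 neurons should be workable, whereas standard eCLIP usually takes millions.

First check that the nanobody recognises your antibody's species, and that the antibody gives clean cytoplasmic staining after your chosen fixation. Cross-reaction with FXR1 and FXR2 is the main concern, so borrow Fmr1 knockout tissue if you can. Test the enzyme on a synthetic RNA by RT-PCR and Sanger sequencing, then pilot on spare cells. Salt can strongly inhibit purified rat APOBEC1 fusions, though this may not hold for every prep, so run that test at 20, 75 and 150 mM final NaCl.

I'd start with cold methanol fixation for ten minutes, bind the primary and then the fusion in cold PBS to hold off editing, and wash well. Rinse twice in cold low-salt buffer (20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT) and edit in it at 37°C, comparing a few hours with overnight. Include RNase inhibitor throughout and avoid EDTA, since the enzyme needs zinc. Spins lose a lot of cells, so attach them to polylysine-coated wells and lyse them there.

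Use at least three mice, splitting each between anti-FMRP and matched IgG, with one no-enzyme sample per strain to flag SNPs and endogenous editing. Make stranded, random-primed, low-input libraries with rRNA depletion, aiming for 40 to 50 million reads each. Call clusters enriched over IgG, for example with SAILOR and FLARE, and compare with published brain CLIP targets. Expect transcripts and regions rather than exact contacts, since APOBEC1 prefers cytosines in AU-rich surroundings. Sorting also strips most processes, so you'll mainly see somatic binding.

If editing barely exceeds IgG, I'd switch to ARTR-seq, which uses antibody-directed reverse transcription and suits very low input, though it needs a different fusion protein. If you need precise contact sites and the antibody immunoprecipitates well, LACE-seq is the better choice.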